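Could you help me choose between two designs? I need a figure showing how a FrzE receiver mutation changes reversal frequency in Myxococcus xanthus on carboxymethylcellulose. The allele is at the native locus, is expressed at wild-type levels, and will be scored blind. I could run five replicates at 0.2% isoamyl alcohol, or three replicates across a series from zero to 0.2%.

Many would first ask about protein abundance, but your normal expression settles that.

What concerns me is judging a regulator only under full stimulation, when the output is a repeated change of state. We tend to imagine that a pathway without its damper simply reaches the usual ceiling sooner. Yet the two pushes together can carry it beyond the range in which it alternates at all.

The receiver is that damper, and 0.2% lies beyond the start of the wild-type plateau, near 0.15%. Your first design would show a mutant almost devoid of reversals, and readers would conclude that the domain is needed to produce them.

Use the series. Losing this inhibitor raises reversal frequency below roughly 0.075% and nearly abolishes it at higher doses, probably through excessive signaling. Include 0 and 0.03%, several points between 0.05 and 0.1%, and both 0.15 and 0.2%, with a kinase null alongside. Plot the points without forcing a saturation curve. To interpret the fall, remove the amplifier FrzZ from both strains and test them at 0.15%. Expect the double mutant to recover to the moderate rate of the FrzZ single mutant.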